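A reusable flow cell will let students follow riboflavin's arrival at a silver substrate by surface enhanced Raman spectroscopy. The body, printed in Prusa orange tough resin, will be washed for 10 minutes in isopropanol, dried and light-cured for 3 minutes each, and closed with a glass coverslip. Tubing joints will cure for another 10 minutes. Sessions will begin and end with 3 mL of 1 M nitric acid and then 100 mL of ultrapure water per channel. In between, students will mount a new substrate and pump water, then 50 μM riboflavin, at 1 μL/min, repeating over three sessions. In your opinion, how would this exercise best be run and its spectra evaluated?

Surface enhancement extends only a few nanometres from the silver, so the spectra mainly report adsorbed molecules. Could acid cleaning release resin compounds that reach that surface? Appreciable attack on cured acrylate would need stronger, hotter or much longer exposure than a brief 1 M flush. A roughly thirtyfold larger water rinse follows, and the silver is mounted afterwards, so the cleaning is suitable for three sessions.

Run the exercise as planned, rinsing at millilitres per minute and reserving 1 μL/min for measurement. Focus on the substrate, record a water baseline, then switch to riboflavin and collect spectra every 10 to 30 seconds at fixed, low laser power. Allow about ten minutes for every 10 μL of upstream volume.

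Students should subtract the water spectrum and fluorescence background, identify riboflavin by bands near 1,350, 1,400 and 1,630 cm⁻¹, and plot the 1,350 cm⁻¹ band area against time. Expect a delay, a rise and a plateau. Compare arrival times and plateau-normalised curves across sessions, since enhancement varies between substrates.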